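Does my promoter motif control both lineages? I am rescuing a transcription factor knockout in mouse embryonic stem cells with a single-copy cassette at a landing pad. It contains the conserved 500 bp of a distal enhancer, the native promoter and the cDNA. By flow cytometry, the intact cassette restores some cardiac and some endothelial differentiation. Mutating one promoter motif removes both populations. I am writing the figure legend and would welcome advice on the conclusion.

People usually accept any rescue as validating the cassette, but a barely sufficient enhancer can make a merely helpful motif look essential. Repeat the intact and mutated pair with several kilobases of native sequence surrounding your enhancer core. Measure each lineage separately against wild-type cells, and base your legend on the fragment that best restores both. If one lineage now survives the mutation, it can develop without the motif. The length needed at your locus is unknown until you compare. Edit the endogenous motif before claiming absolute necessity.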